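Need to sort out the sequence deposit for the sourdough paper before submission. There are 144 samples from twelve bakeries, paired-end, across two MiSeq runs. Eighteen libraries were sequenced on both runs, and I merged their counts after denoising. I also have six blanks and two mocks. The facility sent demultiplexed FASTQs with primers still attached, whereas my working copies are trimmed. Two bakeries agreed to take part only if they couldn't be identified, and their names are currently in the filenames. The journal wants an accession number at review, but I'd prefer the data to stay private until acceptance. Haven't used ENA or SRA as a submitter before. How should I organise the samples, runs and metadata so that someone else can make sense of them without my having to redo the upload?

I'd use ENA, with one private study, one sample per physical specimen and one run per FASTQ pair. SRA works equally well, and is the easier choice if the journal needs a reviewer link to the metadata.

1. Anonymise first. Code all twelve bakeries, keep the key offline, and check filenames, read headers and free text. Give only the country or a broad region, since coordinates identify a shop.
2. Register the study in Webin with a generous hold date, up to two years. You get a citable accession while it's private.
3. Register 152 samples, including the blanks and mocks, clearly labelled. Use a suitable checklist, with collection date, location, bakery code and extraction batch.
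4. Upload the facility's untrimmed FASTQs, gzipped with MD5 checksums. Describe them as AMPLICON, METAGENOMIC, PCR and paired, and state the primers and that they're still attached.
5. Submit the eighteen repeats as two runs under the same sample, without concatenating, since denoising learns errors per run. That makes 170 pairs, plus any resequenced controls.
6. Put a table linking sample, accession and MiSeq run in the supplement, with your merged counts and code.

Try a few samples on the Webin test server first, including a repeat. Metadata are easy to edit later, but replacing files is awkward. At acceptance, remember to release the study.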